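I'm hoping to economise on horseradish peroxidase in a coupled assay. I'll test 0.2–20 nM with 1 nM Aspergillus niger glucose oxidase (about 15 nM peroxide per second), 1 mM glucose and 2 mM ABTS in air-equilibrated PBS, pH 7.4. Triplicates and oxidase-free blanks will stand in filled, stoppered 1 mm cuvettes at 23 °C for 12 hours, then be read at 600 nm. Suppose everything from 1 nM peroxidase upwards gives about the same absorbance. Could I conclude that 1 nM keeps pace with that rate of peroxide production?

The obvious reading is that absorbance stops rising with peroxidase once the oxidase becomes rate-limiting, so 1 nM must be enough. That works if peroxide is still being produced at the intended rate when you take the reading.

The difficulty is the oxygen supply. Air-equilibrated buffer holds roughly 250 µM oxygen, a filled, stoppered cuvette admits almost no more, and each peroxide costs one oxygen molecule. At 15 nM per second, you would use about 54 µM in an hour, which is tolerable, but 12 hours would require about 650 µM. Oxygen will therefore run out after roughly five to seven hours, allowing for some slowing, while glucose and ABTS remain in excess.

A cuvette with too little peroxidase can accumulate peroxide early on, then clear the backlog after the oxidase stops. Averaging only about 6 nM per second, or 40% of your production rate, would get it to the same final colour as 20 nM peroxidase. Replicates and oxidase-free blanks would not reveal this.

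So you could not conclude that 1 nM keeps pace. The plateau would show only that it eventually converts about the same oxygen-limited amount of peroxide. Instead, follow absorbance over the first 10–20 minutes, using a 1 cm path or 414 nm for more signal. Choose the lowest peroxidase concentration that gives a negligible lag and the same linear slope as 20 nM.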